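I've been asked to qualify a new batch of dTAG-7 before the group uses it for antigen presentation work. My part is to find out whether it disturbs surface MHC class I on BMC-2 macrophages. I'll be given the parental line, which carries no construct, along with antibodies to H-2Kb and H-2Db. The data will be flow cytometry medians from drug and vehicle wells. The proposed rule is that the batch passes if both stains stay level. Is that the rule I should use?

My first thought is that H-2Kb doesn't always stay level with this compound. When BMC-2 cells express a degradable model antigen whose epitope is presented on H-2Kb, dTAG-7 raises the total for that allotype. In those cells, a rule demanding flat H-2Kb could fail a batch for doing its job.

But that rise needs the antigen, and my cells have none. Neither allotype changes in treated parental cells, so two flat totals are exactly what I should demand. The proposed rule is right.

Here is what I need to do.

1. I'll write down the acceptable range before starting, using the assay's normal variation between replicate vehicle wells.
2. I'll seed all wells from one culture and give them either 1 µM of the new batch or vehicle, with 0.1% DMSO throughout. Our current batch can go in as a comparator.
3. I'll treat for 30 minutes, 2 hours, 8 hours and 30 hours to cover the exposures the group might use. Each time gets its own vehicle wells, so changes in culture density won't look like drug effects.
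4. I'll harvest every well the same way and stain separate aliquots for H-2Kb and H-2Db, with a viability dye and background controls.
5. I'll gate on live single cells, subtract background from each median, and divide treated by vehicle for each allotype and time. These ratios should be close to one.
6. I'll repeat the run on separate days and record viability next to the staining results.

There is no epitope signal to analyze, so those ratios answer the whole question. If either total reproducibly leaves the acceptable range, I'll hold the batch and look for a broader drug effect or a problem with the preparation. If both stay inside it, I'll sign off the class I check.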